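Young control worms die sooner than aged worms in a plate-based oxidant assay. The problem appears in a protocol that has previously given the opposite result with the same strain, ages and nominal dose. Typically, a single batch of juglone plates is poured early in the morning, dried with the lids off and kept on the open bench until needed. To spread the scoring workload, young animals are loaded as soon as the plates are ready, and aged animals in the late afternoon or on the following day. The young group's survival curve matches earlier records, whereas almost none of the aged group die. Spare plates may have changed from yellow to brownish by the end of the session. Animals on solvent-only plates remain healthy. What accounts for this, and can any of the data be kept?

The juglone has almost certainly decayed before the aged worms reach it. It loses potency in agar within hours, faster with light and higher pH, and the browning fits its breakdown. Young worms get the intended dose and match earlier records, while aged worms get a fraction of it.

The age comparison cannot be rescued, even statistically, because worm age and plate age are completely confounded. The young curves can be kept as a baseline for fresh plates, and the solvent controls show that handling and vehicle were harmless. Exclude the aged juglone data and record why. Earlier experiments stand if both ages were loaded together.

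To confirm the cause, put young worms from one population onto fresh plates and plates left on the bench for 8 and 24 h, all at once. Survival should rise with plate age.

For the next run:

1. Dissolve juglone in ethanol just before use, protect it from light, and add it to agar cooled to about 55°C.
2. Dry the plates for a fixed time, around 30 minutes, away from light, and use them promptly. Colour is a poor guide because potency can fall before browning is obvious.
3. Load both ages within about 15 minutes, alternating between groups, with three plates of 30 worms each plus solvent controls.
4. Spread the workload by running complete replicates on three separate days, each with both ages and its own fresh plates.
5. Record pouring and loading times, and use the young curve as a potency check for each batch.

If scoring both groups is too much, use two or three fixed time points chosen from the earlier curves. If plates must be made ahead, paraquat or arsenite is much more stable, although either needs its own dose pilot and imposes a somewhat different stress. Should aged worms still survive longer side by side, look for changes in their culture, particularly FUdR and food.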